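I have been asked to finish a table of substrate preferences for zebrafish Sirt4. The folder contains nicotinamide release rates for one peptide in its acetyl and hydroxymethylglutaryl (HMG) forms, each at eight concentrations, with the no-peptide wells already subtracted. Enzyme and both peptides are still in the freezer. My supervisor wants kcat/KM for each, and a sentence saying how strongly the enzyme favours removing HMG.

Before ranking anything, I need each peptide's coupling fraction: f = deacylated peptide formed / blank-corrected nicotinamide released. An HMG peptide makes Sirt4 split extra NAD⁺ without losing its acyl group, so I expect f around 0.4, against roughly 1 for acetyl. Left uncorrected, my table could exaggerate the preference about 2.5-fold. The subtracted wells are no help, as that hydrolysis only starts when peptide is present.

I will rerun both reactions, stop initial and final samples with an equal volume of 0.5% trifluoroacetic acid, and measure substrate and product by LC-MS against standards. Nicotinamide must cover the same interval in the same mixtures. The peptide amounts should balance, and a low acetyl f would send me back to my calibration and recovery.

If f stays steady across times and concentrations, I will multiply each kcat and kcat/KM by its own f, then take the ratio. The 0.4 is thinly supported and might not suit our fish enzyme or sequence, so my measured values go in the table. I must also check whether any literature constants I quote were corrected.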